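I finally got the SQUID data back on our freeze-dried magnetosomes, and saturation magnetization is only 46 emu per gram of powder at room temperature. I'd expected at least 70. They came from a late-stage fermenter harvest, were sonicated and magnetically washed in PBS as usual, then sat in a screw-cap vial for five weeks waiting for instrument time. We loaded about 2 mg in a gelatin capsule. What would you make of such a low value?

My best bet is that much of your powder isn't magnetite. PBS leaves about 10 mg of salt per mL when dried, and membranes add more mass. About 0.7 mg of salt in your 2 mg would turn 70 emu/g into 46.

Digest the measured sample, or a weighed portion of the same powder, and determine its iron content. Bulk magnetite gives about 127 emu per gram of iron.

- If you get roughly 110 or more, the crystals are fine and salt, debris or moisture explains it. Finish future preparations with three water washes, and dry thoroughly before weighing.
- If it is much lower, check the measurement. Reweigh on a microbalance, immobilize and center the powder, and subtract the capsule background.
- If it stays low, check by TEM for small crystals or nonmagnetic iron precipitates from the late harvest. Harvest earlier, with tighter oxygen control, if you find them. Look at low magnification for unbroken cells too, since they follow the magnet and add both mass and nonmagnetite iron. Thorough sonication leaves few, but if you see them, sonicate again and rewash.

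Five weeks in air may have caused some oxidation, but even full conversion to maghemite costs only about 20%, so that alone is insufficient. A weakened or missing Verwey transition around 100 to 120 K would point to it. Store the next sample cold and dry under nitrogen or argon, and load 5 to 10 mg to reduce weighing error.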